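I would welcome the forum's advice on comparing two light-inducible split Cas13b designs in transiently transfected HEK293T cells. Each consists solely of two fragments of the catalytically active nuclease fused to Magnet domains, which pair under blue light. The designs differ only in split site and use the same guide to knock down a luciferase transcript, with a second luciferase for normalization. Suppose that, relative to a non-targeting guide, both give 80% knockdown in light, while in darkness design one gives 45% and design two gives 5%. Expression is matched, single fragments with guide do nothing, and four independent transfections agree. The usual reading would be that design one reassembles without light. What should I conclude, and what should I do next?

Let's see whether anything other than reassembly could give you that 45% in darkness. The guide is itself an antisense RNA, so it might suppress the transcript without a nuclease. But design two uses the same guide and gives only 5%, and single fragments with guide do nothing. That also disposes of one unusually large fragment retaining activity or blocking translation alone. With expression matched, simple overproduction of design one doesn't fit either.

What about the luciferases? They emit light, and some emit the blue light that Magnets respond to. They need substrate, though, and in an ordinary endpoint assay that arrives after knockdown has happened. Stray room light is harder to exclude absolutely, but both designs carry the same photosensors, and design two stays almost off despite reaching the same knockdown when illuminated. Assuming you handled them together, that makes light leakage an unpersuasive explanation.

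Active Cas13 can also cut bystander RNA, including your normalizing transcript. That could distort the exact percentages, most simply by making knockdown look smaller. However, it requires an activated nuclease in the first place, so it can't explain away activity in the dark. Blue light might independently affect the cells or reporters, but your non-targeting comparison accounts for that, and the disputed result comes from unilluminated cells anyway.

The guide could also act as a scaffold, since Cas13b grips it through several domains and it may hold two fragments together. That is plausible, but it would be a route to reassembly without light, so your reading would stand. You just can't tell from these data whether the RNA, the fragments' own interface or residual Magnet affinity drives the pairing. There are no additional effector domains to offer another route to repression.

So I'm confident that design one forms a functional complex from its two fragments without intended illumination, while design two is much more tightly controlled under these conditions. Four agreeing transfections are enough for that choice. Take design two forward, since it gives you the same 80% knockdown with very little background.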